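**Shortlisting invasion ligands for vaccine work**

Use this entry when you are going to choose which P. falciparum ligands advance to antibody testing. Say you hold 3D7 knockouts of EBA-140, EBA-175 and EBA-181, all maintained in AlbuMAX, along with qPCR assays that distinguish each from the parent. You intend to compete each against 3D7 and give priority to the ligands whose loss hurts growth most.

Build the ranking from simultaneous competitions in human serum and AlbuMAX. With AlbuMAX alone, you could discard a ligand whose loss is expensive in serum. An EBA-140 knockout can show almost no disadvantage in the former routine medium, while losing nearly half its ratio to 3D7 per cycle in serum. The pattern is not established for the other ligands, so measure each.

1. Make one base of RPMI 1640, 2 mM L-glutamine, 25 mM HEPES and 50 µM hypoxanthine. Supplement portions with 10% O+ human serum (not heat-inactivated) or 0.5% AlbuMAX II. Retain both, because some fitness differences show only in AlbuMAX. Add a 50:50 blend if you can, to look for an intermediate cost.
2. Reserve the same supplement lots and O+ erythrocytes for the whole panel, so that batch changes do not enter the ranking.
3. Grow every line alone in each medium first, so that the competition does not begin with a medium change. Two cycles is a practical allowance.
4. Pair each knockout 1:1 with the parent as synchronized rings, so that both start at the same stage. Use duplicate 5 mL wells at 5% hematocrit and 1% parasitemia.
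5. Feed every day and return to 1% on alternate cycles to prevent overgrowth.
6. Collect DNA at mixing and at least every two cycles for five to eight cycles. Include standards of 0, 25, 50, 75 and 100% knockout, so that qPCR bias does not distort the knockout fraction, p.
7. Fit ln[p/(1−p)] against 48-hour cycles and negate the slope. This puts all costs on one scale.
8. Rank within each medium, since averaging would blur a cost specific to one.
9. Retest discrepancies with another serum lot and an independent or complemented line, since culture history or an integrated plasmid could be responsible.

Present both rankings, and keep any ligand with a large confirmed cost in either medium on the shortlist.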